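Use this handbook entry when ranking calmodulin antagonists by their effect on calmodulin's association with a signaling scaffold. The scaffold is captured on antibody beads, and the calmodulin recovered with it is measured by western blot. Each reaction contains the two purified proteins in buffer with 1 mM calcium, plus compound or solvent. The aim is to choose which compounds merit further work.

In living cells, a stimulus may dismantle a complex, and an antagonist that interrupts this process can increase recovery relative to vehicle. Such experiments need a stimulus time course and matched resting samples. These reactions contain purified proteins at fixed calcium, with no stimulus or signaling machinery to trigger release, so an ordinary concentration series is sufficient.

1. Prepare serial dilutions with equal solvent in every tube, because solvent itself can affect binding.
2. Include beads without scaffold, so that nonspecific calmodulin recovery can be subtracted.
3. Incubate until binding is steady, then wash briefly and identically with calcium present, because removing calcium can dissociate the complex regardless of the compound.
4. Divide the corrected calmodulin signal by captured scaffold and set solvent alone to 1, which allows for uneven bead recovery.
5. Repeat on three separate days and rank compounds by the concentration that halves recovery. A dose-dependent decline can be read as interference with binding, provided that the proteins stay soluble.

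Report the ranking as applying to the purified pair, since cells may respond differently.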